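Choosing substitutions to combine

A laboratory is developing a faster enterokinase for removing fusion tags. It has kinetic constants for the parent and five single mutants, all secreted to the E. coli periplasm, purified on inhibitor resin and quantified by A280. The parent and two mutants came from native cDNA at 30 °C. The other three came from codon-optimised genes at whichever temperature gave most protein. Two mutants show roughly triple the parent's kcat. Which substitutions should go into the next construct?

The ranking cannot yet support that choice. In an enzyme that folds with difficulty, codon usage and expression temperature can move apparent kcat severalfold without any amino acid change. Resin binding does not prove full activity, and absorbance counts impaired molecules. A supposed winner may therefore contribute nothing, while a useful substitution is discarded.

First rebuild the mutants in the parent's gene, altering only the necessary codons. Express the parent at 30 °C and 37 °C, and adopt the temperature giving higher specific activity for the whole panel. Hold host, induction and purification constant, and grow larger volumes of weak producers.

Prepare each enzyme several times, titrate it where possible, and calculate kcat = Vmax/[active sites]. Combine those substitutions whose gains exceed the variation between preparations and persist when parent and mutant are remade together under a second condition.

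Meanwhile, label the existing constants as apparent, with mutation and expression confounded. Evidence for this effect is narrow and supplies no correction factor, but the two parent preparations offer a first check of its size.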